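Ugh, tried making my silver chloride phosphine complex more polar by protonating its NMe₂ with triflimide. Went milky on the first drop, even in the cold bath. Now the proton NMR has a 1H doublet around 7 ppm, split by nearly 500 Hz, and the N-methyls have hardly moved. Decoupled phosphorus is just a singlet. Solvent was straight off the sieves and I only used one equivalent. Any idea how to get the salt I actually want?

You've almost certainly protonated phosphorus. That 500 Hz doublet is a one-bond PH coupling, and the milkiness is AgCl released as the ligand comes off. Precipitation drives the reaction, so drier solvent won't help.

Try HCl instead. Chloride can keep silver on phosphorus, probably as an ammonium/P–AgCl₂⁻ zwitterion rather than the simple cation. Add one equivalent of 4 M HCl in dioxane (0.25 µL per µmol) to 5 to 10 mg in CD₂Cl₂ at −78 °C, in the dark, and acquire at −70 °C. Look for an NH, methyls shifted downfield and a silver doublet in the proton-decoupled phosphorus spectrum, which may only resolve toward −50 °C. Expect decomposition above that, though the limit depends on the ligand, so check before scaling up.

If the NMe₂ is on an alkyl arm, it may be basic enough for one equivalent of dilute pyridinium triflate, cold and dark, to give the simple salt. That too may only survive cold.

For polarity alone, or anything you need to bottle, a trimethylammonium group is the better choice, because it has no proton to hand to phosphorus. Protect the phosphine as its sulfide or oxide, methylate nitrogen, deprotect, and then add silver. Use a triflate counterion, since iodide would exchange with your chloride. If you need the NH at room temperature, the gold chloride analogue is much more tolerant of acid.

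Keep the failed sample, too. Stirring it in the dark with a slight excess of triethylamine, solid included, may regenerate your starting complex.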